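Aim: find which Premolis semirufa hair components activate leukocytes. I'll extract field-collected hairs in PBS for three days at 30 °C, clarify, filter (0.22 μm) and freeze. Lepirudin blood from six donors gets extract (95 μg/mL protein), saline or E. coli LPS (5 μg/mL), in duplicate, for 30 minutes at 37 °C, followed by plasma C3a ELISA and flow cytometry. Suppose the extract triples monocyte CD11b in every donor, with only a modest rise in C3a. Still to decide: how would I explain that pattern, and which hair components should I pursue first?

The comparison with saline assumes that the extract differs only by containing caterpillar material. However, field-collected hairs carry microbes, and three days in PBS at 30 °C, with nutrients leaching from the hairs and no preservative, amounts to a bacterial culture. Filtration removes the bacteria but passes endotoxin, lipopeptides and formyl peptides. The saline has no such history, so their contribution does not cancel. The LPS arm shows that the blood responds, but says nothing about what is in the extract.

Very little contamination would be needed. Monocytes in whole blood can raise CD11b within 30 minutes at roughly nanogram-per-millilitre LPS concentrations. Against 95 μg/mL protein, that is about one part in 100,000 by mass, which bacterial growth could easily exceed. Complement activation by LPS generally requires much more, in the microgram-per-millilitre range. Strong CD11b induction with a modest C3a rise is therefore just what contamination would produce, and it would recur in every donor because all receive the same extract.

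A real hair component remains possible. A protease could, for example, release C5a or act directly on leukocytes with little C3 cleavage. Yet these readouts cannot separate that from bacterial products, and even protease activity in this preparation could be microbial.

The pattern cannot yet be assigned to any hair component, and microbial products, chiefly endotoxin, are the leading explanation. Before fractionating, measure endotoxin with a spike-recovery check, and test the extract with a TLR4 antagonist or CD14 blockade, confirming inhibition against LPS at a matched dose. Also prepare a fresh extract over a few hours at 4 °C with endotoxin-free materials, and plate a sample before filtration, since TLR4 blockade will miss other bacterial stimuli. Only activity that persists in a clean extract and survives blockade merits fractionation, at which point proteases would be a reasonable first target.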